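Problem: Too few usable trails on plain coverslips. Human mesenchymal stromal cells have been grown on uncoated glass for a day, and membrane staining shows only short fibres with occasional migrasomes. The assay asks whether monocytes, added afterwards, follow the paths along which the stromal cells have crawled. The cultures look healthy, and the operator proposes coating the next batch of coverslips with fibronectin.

Remedy: Go ahead with fibronectin at 5 µg/cm², and seed thinly so that individual paths can be traced. Selecting a surface for migration can cost yield when the aim is simply the highest migrasome count per cell. In that case poly-L-lysine is worth trying first, because stromal cells that stay put also produce migrasomes as their margins withdraw. This assay, though, requires paths for monocytes to follow, and a stationary cell lays down none. A matrix that supports crawling is therefore the right choice.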